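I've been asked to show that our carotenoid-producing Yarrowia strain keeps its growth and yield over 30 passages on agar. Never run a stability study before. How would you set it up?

Run five independent lineages, freeze samples along the way, and compare them with the starting strain in one experiment, so assay drift can't masquerade as instability. Agree on a pass criterion first, such as growth rate and yield within 10% of the original.

Freeze passage zero in 20% glycerol at -80°C. Streak on YPD at 28 to 30°C every two or three days, using selection only if your normal process does. Copy your routine transfer method. A sweep of cells is the tougher test because faster nonproducers can take over. If you use single colonies, pick the one nearest a premarked spot, since choosing orange ones hides losses.

Every five passages, freeze each lineage and plate dilutions to score a few hundred colonies for color. Pale colonies are your early warning. Save any for PCR or copy number testing, as repeated promoters and cassettes can recombine out.

Revive passages 0, 10, 20 and 30 together, preculture identically, and run triplicate flasks in production medium. Measure growth rate, dry weight and carotenoid per liter and per gram at your usual harvest time. Absorbance suffices for total pigment, while HPLC is better if composition matters. Protect extracts from light, and report each lineage separately.

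If the strain is headed for fermenters, add serial transfers in production medium, because stability on agar doesn't guarantee stability there.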